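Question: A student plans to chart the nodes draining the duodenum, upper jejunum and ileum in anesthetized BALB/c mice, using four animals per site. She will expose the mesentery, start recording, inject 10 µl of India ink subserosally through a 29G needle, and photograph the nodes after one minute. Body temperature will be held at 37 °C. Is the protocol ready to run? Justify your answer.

Model answer: The protocol treats a substance that is easy to see as one that will be carried. A useful tracer must remain near its source and also enter the vessels leaving it. A tidy deposit demonstrates only the first property, so a tracer lacking the second produces an injection that looks successful and a falsely negative result.

India ink is such a tracer at this site and timescale. The student should expect black spots and unstained nodes, and may waste mice correcting a technique that was never at fault. Other formulations might drain, but she cannot assume that hers will.

The protocol therefore needs a different ink. Black Chinese calligraphy ink stays local and marks the node within seconds, and AMI is a brand known to work. Differences in particle size, aggregation or binder are possible but untested explanations. Graphite is no alternative, since it also fails to drain, and 2% Evans blue or Chicago blue spreads too far to resolve segments.

She should first test undiluted calligraphy ink in the ileum, requiring a compact pocket and a darkened lymphatic and node within one minute. Her volume, needle and timing can stand. Numbering proximally to distally, she should then find the duodenum draining to node one, the upper jejunum to nodes one and two, and the ileum to node four.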